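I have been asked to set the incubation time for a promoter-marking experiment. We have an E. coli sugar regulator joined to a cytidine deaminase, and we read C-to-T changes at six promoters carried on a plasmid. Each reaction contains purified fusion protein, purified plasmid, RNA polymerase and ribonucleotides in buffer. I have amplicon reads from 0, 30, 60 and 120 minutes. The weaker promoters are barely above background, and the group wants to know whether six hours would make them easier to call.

The natural first move is to fit an accumulation curve, f = 1 − exp(−kt), and read off the edited fraction at six hours. Is there any reason I shouldn't?

I would distrust that curve in a growing culture. There, editing can peak after about a day and then fall across the targets, probably because cells with costly edits are outgrown. But that requires edited and unedited DNA to multiply at different rates. My tubes hold purified components, and nothing in them copies the plasmid or removes uracil. A damaged promoter costs its molecule nothing. The edited fraction should rise or level off, so I will use the ordinary fit.

1. I will pick the most edited cytosine in each promoter and score that same position throughout, subtracting its time-zero background.
2. I will confirm that the amplicons were made with a polymerase that reads through uracil, since otherwise edited templates would be undercounted.
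3. I will plot −ln(1 − f) against time. If the points form a straight line, its slope is k. If they flatten, I will fit f = A(1 − exp(−kt)), where A is the plateau.
4. I will calculate the time needed for a comfortably detectable fraction F as t = −ln(1 − F/A)/k, using A = 1 for the straight-line case. If F is at or above A, waiting will not get me there.
5. I will run the chosen time in triplicate beside no-enzyme and deaminase-only reactions, because untargeted editing also builds up.

The proteins may lose activity or the nucleotides may run out, which would leave me short of the prediction and call for fresh reagents. Neither would remove edits already made. If the fit puts the weak promoters within reach by six hours, I will incubate for six hours and collect only the endpoint.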